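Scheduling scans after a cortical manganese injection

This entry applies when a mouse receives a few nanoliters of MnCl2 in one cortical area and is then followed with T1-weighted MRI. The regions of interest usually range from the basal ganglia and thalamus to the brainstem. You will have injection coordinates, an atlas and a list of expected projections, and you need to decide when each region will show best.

Most people first sort the regions by distance and assign the farthest to the next day. This can reverse the real order, because transport finishes within hours while the source nearly empties by 24 h.

1. Divide path length by about 5 mm/h. If arrival falls well before the scan, disregard distance, since supply and clearance now govern the signal.
2. Expect direct targets to brighten early and fade. After cingulate injection, this includes the distant locus coeruleus.
3. Expect gains beyond a heavily loaded relay. The nearer globus pallidus and substantia nigra keep rising, possibly because the striatum feeds them.
4. Scan before injection and at 30 min, 6 h and 24 h, because a lone late scan understates early targets.
5. Align, normalize and calculate 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity. This reference discounts early diffusion.
6. Compare the delayed scans in a mixed model with animal as a random effect, since each mouse is measured repeatedly.

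These expectations have limited support, so confirm that your source faded. Run a pilot series for larger doses or sustained delivery.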